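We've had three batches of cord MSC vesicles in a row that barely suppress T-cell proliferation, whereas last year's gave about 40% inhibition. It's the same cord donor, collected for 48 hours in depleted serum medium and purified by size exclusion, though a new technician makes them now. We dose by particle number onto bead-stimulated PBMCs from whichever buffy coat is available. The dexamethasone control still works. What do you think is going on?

Most likely the preps changed with the handover, and fewer of your counted particles are MSC vesicles. Depleted serum still contains lipoproteins and aggregates, so dosing by count can hide underdosing.

- Check the process first. Watch a full prep, comparing serum lot, depletion, pooled fractions and counting settings with last year's. Blot CD63 or CD81 at equal particle numbers and process unconditioned medium. Weak markers or a high blank mean redoing the depletion and remapping fractions.
- Ask whether the serum is now filtered at 100 kDa. That strips protein and growth factors, and can weaken cord MSC growth and immunomodulation within 48 hours, even at 10% serum and with normal viability. The effect on vesicle potency is uncertain, so if it is, compare cell counts and vesicle activity using ultracentrifuged serum.
- The cells may be older or overconfluent. Thaw an early vial and collect at 70 to 80% confluence.
- The assay may have shifted. PBMC donors vary widely, and dexamethasone can work when subtler suppression is swamped. Freeze a bank of responsive donors and titrate the beads down.

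The quickest test is last year's vesicles beside the new batches, at three doses on the same two or three donors. If only the old ones work, it's production. If all fail, suspect the assay or storage. Without old material, have the technician and an experienced colleague split one harvest.

Record doses as producer cell equivalents too, which exposes inflated counts. If clean preps from young cells still fail, try priming with interferon gamma and TNF alpha, washing before collection, and treat that as a new product.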